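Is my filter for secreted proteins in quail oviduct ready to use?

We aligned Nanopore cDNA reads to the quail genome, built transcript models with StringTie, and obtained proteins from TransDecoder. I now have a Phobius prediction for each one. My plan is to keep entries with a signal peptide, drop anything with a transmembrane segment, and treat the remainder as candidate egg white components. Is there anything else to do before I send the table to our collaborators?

Yes, check the protein starts before you drop anything. Your genome supports the exon structure, but TransDecoder still guessed where translation begins. It can pick a methionine too far upstream, or read from the transcript's edge if no in-frame stop intervenes. A real signal peptide then sits behind residues that the bird never makes, and Phobius may report its hydrophobic core as a transmembrane helix. Your filter would throw that protein away.

First, make sure your Phobius run covered the 5′-partial ORFs, since some contain an entire protein. From all the ORFs, including those labeled complete, pull out entries that have no signal peptide but have a helix beginning in roughly the first 70 residues.

Next comes the repair that matters most. Walk back from that helix toward the N-terminus, stop at the first methionine you meet, and delete everything before it. This keeps the hydrophobic core intact. Log each cut, and mark entries without such a methionine as unresolved. Run the shortened sequences through Phobius, and adopt a new start only where a signal peptide appears. Flag those proteins, pool them with your original positives, and then remove whatever still has a helix.

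Shortening a real membrane anchor can also produce a signal peptide call, so be cautious across a whole proteome. Check that chicken homologs start near your new methionine, that the deleted stretch is not conserved, and that SignalP supports the cleavage site. Any mass spectrometry peptides from the deleted stretch count against the cut.

The window is untested, and error rates are unknown. Plot the fraction rescued against original helix position, and extend the window if rescues are still frequent at its boundary. Rescued / (rescued + original positives) estimates what your first plan would have lost. Signal peptides absent from your transcript models, and proteins exported without one, will still be missed.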